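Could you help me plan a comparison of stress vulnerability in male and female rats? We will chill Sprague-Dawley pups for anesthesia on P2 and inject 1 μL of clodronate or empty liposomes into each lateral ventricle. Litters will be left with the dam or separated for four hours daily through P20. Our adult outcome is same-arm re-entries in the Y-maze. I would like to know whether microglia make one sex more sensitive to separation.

Under those conditions, expect separation to raise re-entries in females given empty liposomes, with clodronate preventing the rise and males showing no deficit. That pattern won't establish that females are more sensitive to separation itself. Your vehicle lowers the amoeboid percentage of frontal microglia a day after P2 injection, and nobody can yet say whether it, or the chilling and injection, contributes to the behavior.

1. Above all, add saline and uninjected animals to both rearing conditions in each sex. Budget enough litters to test interactions among sex, rearing and treatment.
2. Collect extra brains 24 hours after saline or empty liposomes. Count the percentage of cells without branches, since mean branching misses the shift.
3. Don't simply postpone injection to P10. The vehicle has no detectable effect on shape then, but clodronate itself reduces adult female alternation.
4. Estimate the separation effect within each treatment and sex.

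If empty liposomes clearly enlarge that effect relative to saline, move to depletion without liposomes. Claim a sex difference in vulnerability to stress alone only if it holds in uninjected rats.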